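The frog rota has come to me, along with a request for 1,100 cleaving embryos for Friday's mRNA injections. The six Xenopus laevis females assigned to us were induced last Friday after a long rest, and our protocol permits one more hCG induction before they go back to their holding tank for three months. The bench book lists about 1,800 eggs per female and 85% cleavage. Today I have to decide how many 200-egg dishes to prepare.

My instinct is to worry about running out of eggs, but a week-old ovulation should not limit the next, so I can count on roughly 1,800 per frog again. Fertilisability is where I need slack. Multiplying 85% by 0.65 gives about 55%, and 1,100 / 0.55 is 2,000 eggs. I will therefore prepare ten dishes, where last Friday's rate would have suggested seven. I trust the egg forecast more than the cleavage discount, especially from such a high starting rate, so I will check the first divisions, top up if necessary, and log the ratio for future cycles.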